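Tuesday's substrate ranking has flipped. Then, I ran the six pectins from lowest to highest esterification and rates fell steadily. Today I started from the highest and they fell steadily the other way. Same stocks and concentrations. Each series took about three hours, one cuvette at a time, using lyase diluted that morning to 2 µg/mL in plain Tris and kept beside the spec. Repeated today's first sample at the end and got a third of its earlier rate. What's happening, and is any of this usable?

Your diluted lyase is almost certainly losing activity during the run. Rates followed running order on both days, and your repeat implies a half-life of about two hours. At 2 µg/mL without carrier, the likeliest cause is adsorption to the tube, followed by unfolding beside a warm instrument or loss of stabilising calcium.

Neither ranking is usable as it stands. If the timings were similar, the geometric mean of each pectin's two rates will roughly cancel the decay, because you reversed the order. That assumes the same exponential loss on both days, so use it only for planning. Since order won both times, the true differences may be modest.

For the repeat:

1. Keep the concentrated stock on ice and assay a fresh dilution on today's first pectin. Recovering the original rate confirms that the working dilution was at fault. If it stays low, try another enzyme aliquot, then fresh substrate.
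2. Dilute into cold buffer containing 0.1 mg/mL BSA in a low-binding tube, and keep that on ice too. If the enzyme needs calcium, include it at the assay concentration.
3. Test this dilution on one pectin at 0, 30 and 60 minutes before committing to a series. To identify the cause, also test plain Tris dilutions kept warm and on ice. Rescue by cold alone suggests instability, while a need for BSA suggests adsorption.
4. Run three rounds of all six pectins, each in a new random order. Prewarm the substrate and start with a small enzyme volume so the cuvette stays at temperature.
5. Repeat a reference pectin every fourth or fifth cuvette and note the times. Aim for drift below about 10%.

If activity still slips, keep the enzyme at 0.1 mg/mL or more and dilute it immediately before each cuvette. You can probably shorten the reads too, as two or three minutes of linear trace is usually enough.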